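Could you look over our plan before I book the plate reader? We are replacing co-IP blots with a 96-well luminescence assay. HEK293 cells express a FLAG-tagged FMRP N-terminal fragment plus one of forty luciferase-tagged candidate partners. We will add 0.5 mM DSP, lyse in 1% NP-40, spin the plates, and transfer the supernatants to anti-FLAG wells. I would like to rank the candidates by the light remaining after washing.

Your spin comes between crosslinking and capture. At 0.5 mM DSP, most of an FMRP fragment can sediment, probably in linked RNA-protein networks, so real partners could read as negatives.

Pilot 10 µM for 30 minutes at room temperature, within a series spanning 0.5–100 µM plus zero. A few twofold dilutions won't reach far enough. Measure pellet-to-supernatant ratios for the bait and one established partner, and screen at the highest dose before either climbs. The range is unverified for your constructs, so also check that it improves that partner's capture over untreated wells.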